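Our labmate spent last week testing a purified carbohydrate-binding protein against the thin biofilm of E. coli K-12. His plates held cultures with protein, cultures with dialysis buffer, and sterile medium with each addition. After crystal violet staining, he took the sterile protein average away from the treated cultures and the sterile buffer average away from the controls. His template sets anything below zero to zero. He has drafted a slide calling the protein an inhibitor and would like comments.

The slide should wait, because this arithmetic can make an inactive protein look inhibitory. A protein may retain far more dye in a sterile well than it does among bacteria. Removing its full sterile signal then takes away too much, and replacing negatives with zero conceals the warning.

He should return to the unprocessed absorbances and graph the four groups side by side. If protein in sterile medium is clearly darker than protein in culture, the supposed background exceeds the total it is meant to be part of. Even a paler sterile well would not validate the subtraction.

The essential repair is to use sterile medium with buffer as the blank for every culture, then test treated minus control across independent experiments. The gap between the two sterile groups belongs in its own panel, labelled as interference.

Provided the controls stain well above the blank, a clear decrease supports his claim, since extra dye retention cannot lower a reading. Similar readings mean no detectable change in staining. An increase smaller than the interference could be an artefact, which counts of viable attached cells would help resolve.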